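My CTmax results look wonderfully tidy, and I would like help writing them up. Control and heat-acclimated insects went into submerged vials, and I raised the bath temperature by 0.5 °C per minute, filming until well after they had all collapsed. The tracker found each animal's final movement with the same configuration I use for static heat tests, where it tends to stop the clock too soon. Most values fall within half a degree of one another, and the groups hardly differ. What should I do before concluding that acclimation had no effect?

Score a subset of both groups by eye from the ramp videos, and subtract each manual value from its automated partner. Test for an effect of scoring method and for its interaction with treatment. Your static experience cannot substitute for this, because the error can change sign between assays.

I would expect positive differences. The tracker stops early in static tests because it loses small twitches. With that threshold carried onto a ramp, bubbles, debris or flicker after coma probably become the larger problem. CTmax shifts by the heating rate times the timing error, so a false detection only four minutes late gives you 2 °C too much. A disturbance shared across vials, or noise continuing until filming ends, could also explain your tidy values. This account is an inference with little testing across rigs, which is why your own paired scores matter.

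Then rebuild the analysis.

1. Put empty vials or dead insects through the identical ramp, and see whether the signal increases as the water heats. Derive a threshold for this species and assay from the maximum motionless signal.
2. Use bins of around 15 seconds for both calibration and live data. Sum the activity, deduct the threshold, and floor the result at zero.
3. View each trace against measured temperature. Real activity should surge and then fall away into coma. Check the footage for endpoints stranded beyond that fall, and compare the revised values with your manual ones.
4. Find when each insect last crossed the middle of its vial, using one definition of crossing for human and software. Report how many never did.
5. Compare the groups' total distance travelled. Acclimation can show up in distance or crossings while leaving last movement apparently unchanged.

Hold off on both the absolute CTmax and the claim of no effect until you have done this.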